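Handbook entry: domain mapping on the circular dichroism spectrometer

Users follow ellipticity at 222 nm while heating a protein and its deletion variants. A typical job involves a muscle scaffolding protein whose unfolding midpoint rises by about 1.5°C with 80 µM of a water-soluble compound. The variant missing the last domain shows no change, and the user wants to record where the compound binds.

1. Scan every variant with 80 µM CHAPS in identical buffer, because nonspecific contact can also produce a small shift that disappears upon deletion.

2. Subtract each buffer-only midpoint and note the sign and size. Detergents can stabilize or destabilize, and findings differ between laboratories, so establish your own background.

3. Compare detergent with compound across variants. Matching patterns leave the site unproven.

4. Record a binding domain only after an independent titration, such as calorimetry, saturates with sensible stoichiometry and the deletions agree, because unfolding midpoints alone cannot demonstrate specificity.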